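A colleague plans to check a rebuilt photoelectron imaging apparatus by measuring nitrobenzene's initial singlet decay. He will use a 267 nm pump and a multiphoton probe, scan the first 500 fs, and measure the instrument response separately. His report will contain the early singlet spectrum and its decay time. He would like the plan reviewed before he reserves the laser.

The quantity being reported is a femtosecond singlet decay, which photoelectron imaging follows well. Trouble comes when the images are used to map later triplet relaxation and a step that leaves no signal is declared too quick to observe. That claim would call for broadband transient absorption with the same pump wavelength. He is timing a signal his probe detects and concluding nothing about triplets, so the extra experiment is unnecessary. He should reserve the laser and fit the decay, convolved with his measured response, in the usual way.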